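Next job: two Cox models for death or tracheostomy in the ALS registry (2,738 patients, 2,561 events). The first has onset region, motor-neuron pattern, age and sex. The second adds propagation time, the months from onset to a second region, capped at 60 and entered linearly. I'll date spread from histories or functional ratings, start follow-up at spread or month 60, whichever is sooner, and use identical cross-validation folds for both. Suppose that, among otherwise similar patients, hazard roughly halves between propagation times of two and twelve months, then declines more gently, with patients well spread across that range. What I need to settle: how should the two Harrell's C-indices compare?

The first consideration is that a straight line misdescribes the supposed relationship. Log hazard falls by about 0.7 between two and twelve months, or 0.07 per month, and more slowly thereafter. A single slope will understate the early differences and overstate the late ones. Harrell's index, however, depends only on ranking, and because the true relationship keeps declining, a linear term still orders otherwise similar patients correctly. The loss comes from weighting propagation time imperfectly against age and the other predictors. Erasing the gain would require something like a reversal of the trend, or almost all patients sharing similar times, and neither applies. Curvature should cost only part of the improvement.

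A second possibility is that propagation time contains part of the outcome, since late spread guarantees survival until then. Starting follow-up at spread or month 60 removes that overlap, because the capped value is known when the clock starts. Patients who die, undergo tracheostomy or are censored before that point must be left out of both models, and both must use the same time origin. Imprecise dating from histories or ratings may dilute the association, but would have to be comparable to the spread of propagation times itself to remove most of it.

The second model should therefore have the higher cross-validated C-index. A twofold hazard difference among otherwise similar patients is real added information, and one extra coefficient costs almost nothing with this many events. A rough expectation is a gain of a few hundredths, perhaps 0.02 to 0.05, depending on the strength of the other predictors and the distribution of propagation times. A logarithmic or spline term might add a little more, but is not needed for the improvement to appear. The comparison describes survival from spread or month 60 among patients who reach that point.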